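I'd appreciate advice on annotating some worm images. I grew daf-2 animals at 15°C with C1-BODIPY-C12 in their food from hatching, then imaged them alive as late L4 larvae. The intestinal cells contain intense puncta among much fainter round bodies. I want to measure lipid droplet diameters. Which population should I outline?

The usual first move is to set aside the intense puncta as probable gut granules and outline the faint bodies, and that is right here. This reading fails in newly formed daf-2 dauers, where bright structures are mostly lipid droplets and a stage-matched glo-4 mutant, lacking granules, is used to check the assignment. Your worms grew at 15°C and reached L4, so the ordinary larval pattern applies despite their genotype. Go ahead and mask the brightest puncta, then measure the faint round bodies using consistent settings across animals.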